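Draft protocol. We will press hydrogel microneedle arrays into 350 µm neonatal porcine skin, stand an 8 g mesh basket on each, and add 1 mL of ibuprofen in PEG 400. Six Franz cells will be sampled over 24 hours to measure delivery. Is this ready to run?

Comments. Not yet. A lightly held object is flooded and then assumed to stay put. Liquid can undo an attachment that sufficed during assembly, changing what gets measured. Under perfusion, for instance, membrane bulges can separate from antibiotic-treated bacteria and stop growing, probably inflating their apparent lifetimes.

These needles swell on water from skin, and hardly at all in PEG 400. A loose basket can let them out before they swell, giving low readings that understate microneedle delivery. Revise as follows.

1. Surround the array with a 0.5 mm steel spacer, leaving room for swelling.
2. Press the array in for 30 seconds.
3. Cover it with a rigid open grid and clamp the whole cell.
4. Only then add the formulation.
5. On dismantling, confirm that the needles are swollen and embedded.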